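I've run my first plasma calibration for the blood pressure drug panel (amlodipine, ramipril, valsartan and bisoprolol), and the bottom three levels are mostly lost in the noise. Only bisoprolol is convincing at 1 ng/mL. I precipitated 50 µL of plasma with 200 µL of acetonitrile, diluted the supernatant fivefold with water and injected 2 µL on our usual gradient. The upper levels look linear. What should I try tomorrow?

Get more sample onto the column. Your preparation dilutes the plasma 25-fold, so 2 µL at 1 ng/mL delivers only 80 fg.

Start by injecting 10 µL, then 20 µL if the autosampler allows. The extract is only about 16% acetonitrile, so the peaks should hold their shape, but watch bisoprolol for broadening. If that isn't enough, evaporate 200 µL of supernatant under nitrogen at 40 °C and reconstitute in 100 µL of 20% acetonitrile with 0.1% formic acid. Injecting 10 µL then loads 50 times today's amount.

Before repeating the curve, compare a solvent standard, blank extract spiked afterwards and plasma spiked beforehand, all at the same nominal final concentration. A weak solvent standard means the transitions, dwell times or source need tuning. A drop in the spiked extract means suppression, often from phospholipids, so adjust the gradient or use a phospholipid removal plate. A drop only in the plasma spiked beforehand means poor recovery, so try 0.1% formic acid in the precipitant and mix for longer.

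Check the range each drug really needs, too. Valsartan circulates at hundreds to thousands of ng/mL, so its lowest levels may be unnecessary. Amlodipine and ramipril can require 0.1 to 0.5 ng/mL, and if they still fall short, move to polymeric SPE with 200 µL of plasma.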